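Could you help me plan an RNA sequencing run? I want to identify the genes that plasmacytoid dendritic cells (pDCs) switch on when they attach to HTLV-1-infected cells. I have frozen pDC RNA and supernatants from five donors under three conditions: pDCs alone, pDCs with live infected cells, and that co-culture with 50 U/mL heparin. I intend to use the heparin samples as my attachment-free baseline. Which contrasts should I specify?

On intact infected cells, HTLV-1 sits in a surface matrix, where soluble competitors may fail to block it. Heparin can actually increase pDC contacts and interferon, probably by linking that matrix to the pDC. Your baseline could therefore be your most stimulated condition, making induced genes look repressed. Support for this effect is limited, so check before sequencing.

1. Assay interferon in your saved supernatants, comparing conditions within each donor.
2. Repeat the cultures at a fixed cell ratio and count contacts by imaging flow cytometry at 4–5 hours. Calculate conjugates / (conjugates + single pDCs + single infected cells).
3. Test a soluble TLR7 agonist with and without heparin to detect altered pDC responsiveness.
4. Prepare new baselines, using a 0.4 µm transwell to prevent contact and the envelope's receptor-binding domain to inhibit viral binding. Confirm that both lower interferon at 20–24 hours.

Contrast these baselines with matched, untreated co-cultures, including donor in the model. Analyze heparin as a treatment of its own, and make no claim about transmission without a separate reporter T cell assay.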